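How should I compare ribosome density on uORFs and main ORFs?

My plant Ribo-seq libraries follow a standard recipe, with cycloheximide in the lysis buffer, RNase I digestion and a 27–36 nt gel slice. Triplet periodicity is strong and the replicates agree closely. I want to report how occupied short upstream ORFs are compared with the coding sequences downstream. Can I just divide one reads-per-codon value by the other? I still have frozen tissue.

**Best answer**

You can, but the ratio will probably be low. Your slice omits footprints of about 21–25 nt, attributed to ribosomes with an empty A-site, which persist despite cycloheximide. They can be concentrated around start codons and, on one lab's evidence, at stops and in 5′ leaders. A short uORF contains little else, whereas a main ORF is mostly interior codons. Periodicity and replicate agreement only describe the reads you kept.

Findings are mixed across labs. Short footprints are usually a small minority, though they can reach about half, so your error could be slight. Use the spare tissue to measure it.

1. Adjust RNase I until a sucrose gradient shows both monosomes and disomes.
2. Cut **20–38 nt** from the monosome RNA, which is the essential change. Take 50–75 nt from the disomes.
3. For every read length, plot 5′ and 3′ ends around stop codons. Set your classes so that short and long reads share 5′ ends, with 3′ ends about 8–12 nt apart.
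4. Confirm that short reads are periodic. Scale each class to its own total and compare them at starts, over roughly the first 25 codons and at stops. Look for relative enrichment. A small short-read peak is no sign of failure.
5. Return to the unscaled counts and calculate short, long and combined reads per codon in each region. The gap between the combined and long-only uORF-to-main-ORF ratios is your bias.
6. Examine disomes on their own, as they collect at many conserved uORF stops. Collided pairs have 5′ ends about 30 nt upstream of the monosome 5′ end, while pairs spaced by one or two codons lie 33 or 36 nt upstream.

If you cannot remake the libraries, state the window and say that true relative occupancy is probably somewhat higher. There is no established correction factor to borrow, and trimming start and stop peaks leaves any early-codon bias. Comparing each uORF with an equally long opening stretch of its main ORF is a sensible, untested sensitivity check.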